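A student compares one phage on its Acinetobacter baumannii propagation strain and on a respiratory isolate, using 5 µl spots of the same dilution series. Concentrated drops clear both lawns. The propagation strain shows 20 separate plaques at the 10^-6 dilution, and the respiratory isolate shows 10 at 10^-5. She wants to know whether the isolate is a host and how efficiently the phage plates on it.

**What should she check first?** She should look for discrete plaques. The isolate has them, which establishes replication.

**Does she need to passage the phage in broth?** No. Passaging and titring on another host is needed when a lawn stays blank or clears without plaques, because either result can conceal replication. Neither describes her plates.

**What is the efficiency of plating?** Dividing each count by 0.005 ml and the dilution gives 2 × 10^8 PFU/ml on the isolate and 4 × 10^9 on the propagation strain. She reports their ratio, about 0.05.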